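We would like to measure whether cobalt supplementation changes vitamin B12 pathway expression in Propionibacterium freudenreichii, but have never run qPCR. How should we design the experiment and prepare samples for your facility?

Start by comparing cultures with and without added cobalt, using four independent cultures each. I can't speak for a particular facility, so confirm its submission requirements first.

1. Split each mid-exponential culture and give half about 5 mg/L cobalt chloride hexahydrate. Use low-cobalt medium, since yeast extract contributes some, and keep oxygen and any DMBI addition identical.
2. Sample before addition and at about 1, 6 and 24 hours. Mix roughly a billion cells immediately with two volumes of RNAprotect Bacteria, pellet and store at −80 °C.
3. Bead beat, because these cells are tough, then column purify and treat with DNase. Practice on spare pellets first.
4. Aim to submit 20 µL at 50 ng/µL or more, with A260/280 near 2.0, on dry ice. Ask whether the facility handles primer design and reverse transcription.
5. Ideally target every B12 gene, since even genes in one operon can respond differently. If that is too many, consider RNA-seq, or choose several per operon, covering ring synthesis, later assembly and the cobalt transporter. Add candidate references such as gyrB and recA, checked for stability.
6. Request duplicate reactions, no-template and no-RT controls, and primer efficiencies of 90 to 110%. Run statistics on each gene's delta Cq values, with cultures as the replicates. Limit conclusions, especially of no change, to the genes measured.

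Save extra pellets at each timepoint to measure B12 itself, which is mostly intracellular. Cobalamin riboswitches can repress the pathway, so cobalt may raise production while transcripts stay flat or fall.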